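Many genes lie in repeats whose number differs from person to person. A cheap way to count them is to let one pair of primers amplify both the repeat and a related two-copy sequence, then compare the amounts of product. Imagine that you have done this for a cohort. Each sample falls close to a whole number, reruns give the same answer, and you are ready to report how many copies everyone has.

Remember that a copy counts only if it amplifies. One primer-site variant, especially likely in a pseudogene, can remove a whole copy from the signal, leaving a perfect integer that is one too low on every rerun. Report the observed number as specific to that assay: "3 detected, 4 not excluded." Then test other sites in the repeat, even in your cleanest samples, using multiplex ligation-dependent probe amplification or about three paralog ratio tests with separate primer sites and references. Drop the qualification when independent markers agree.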